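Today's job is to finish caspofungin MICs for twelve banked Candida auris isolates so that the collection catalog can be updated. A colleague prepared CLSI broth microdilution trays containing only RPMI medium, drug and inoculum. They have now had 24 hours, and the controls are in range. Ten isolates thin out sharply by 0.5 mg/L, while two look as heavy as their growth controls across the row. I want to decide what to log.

Could those two only appear uninhibited? That happens on YeastOne, where wild-type C. auris may color a whole caspofungin row pink even though growth has fallen. These trays contain no indicator dye, however, so I am already looking at growth itself. I will read them in the standard way, logging the lowest concentration that gives about a 50% decrease compared with the drug-free well. The two with undiminished growth go down as greater than the highest concentration tested. Any interpretation of resistance will, as usual, draw on the other echinocandins too.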